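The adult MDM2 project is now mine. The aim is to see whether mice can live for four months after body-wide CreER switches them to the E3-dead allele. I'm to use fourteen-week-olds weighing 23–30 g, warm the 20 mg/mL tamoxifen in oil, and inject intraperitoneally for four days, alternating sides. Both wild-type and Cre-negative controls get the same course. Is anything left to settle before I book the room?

The plan treats induction as a neutral switch. But it is also something done to the body, and what it switches on is a greater readiness to respond to harm. Whenever those coincide, the animal may be reacting to how I made the change. Adding more kinds of normal control won't help, since none shares the vulnerability.

What would that mean here? Without the ligase activity, p53 piles up. Meanwhile I'd be putting oil next to the intestine every day, which is probably enough to activate it. Whatever the exact trigger, this route can give these mutants diarrhea, gut lesions and endpoint weight loss. With both control groups looking fine, I'd confidently write "essential in adults" about an activity they can survive without.

I couldn't have deduced the fix, but the same doses given subcutaneously can be tolerated, and switch the allele comparably. Few animals have been followed for long, so I'll start small. First I'll check that our approval covers the route. Then a few mutants and Cre-positive wild types will get 150 µL on day 1 and 100 µL on days 2–4, at different spots on the back. I'll weigh daily and take tissues at days 5 and 10 for histology, allele-specific PCR and p53 staining. If they are both well and switched, I'll induce the main cohort subcutaneously.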